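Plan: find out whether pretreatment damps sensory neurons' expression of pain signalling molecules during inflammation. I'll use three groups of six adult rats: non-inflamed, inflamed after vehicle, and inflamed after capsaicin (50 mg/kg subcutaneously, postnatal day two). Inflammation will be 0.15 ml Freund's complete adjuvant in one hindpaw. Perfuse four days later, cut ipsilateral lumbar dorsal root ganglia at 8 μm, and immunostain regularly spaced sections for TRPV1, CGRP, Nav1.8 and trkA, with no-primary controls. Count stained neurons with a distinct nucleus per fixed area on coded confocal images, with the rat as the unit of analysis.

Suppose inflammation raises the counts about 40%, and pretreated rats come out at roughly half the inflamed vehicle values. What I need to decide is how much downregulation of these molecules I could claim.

I couldn't claim any particular amount of downregulation from these counts. I could report only that pretreated rats have about half as many immunoreactive neurons per unit area as inflamed vehicle rats.

Reading that as reduced expression requires comparable neuronal populations in the two groups, and they won't be comparable. Capsaicin at 50 mg/kg on postnatal day two permanently destroys a large share of small, TRPV1-bearing sensory neurons. These overlap heavily with the cells expressing CGRP, trkA and Nav1.8, so all four counts should fall even if every survivor expresses its markers normally.

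The likely loss is large enough to explain the whole result. Setting non-inflamed counts at 100, inflamed vehicle rats would be at 140 and pretreated rats at about 70. If capsaicin removed roughly half the relevant neurons, leaving 50, a completely normal 40% inflammatory increase would also give 70. Coded images and regular sampling cannot distinguish those explanations. Counting per fixed area adds another distortion, since the ganglion shrinks and surviving cells pack differently. Even the percentage of neurons stained would mislead, because the loss selectively removes positive cells.

I need to add a capsaicin-pretreated, non-inflamed group and give the other non-inflamed group neonatal vehicle. The pretreatment-by-inflammation interaction, on a log scale, will then test whether the proportional response differs. I should also estimate total and marker-positive neurons per ganglion stereologically, using a general neuronal stain, and record cell sizes and per-cell staining intensity. That would quantify the loss and show how the survivors respond, although they remain a selected population.

If my real question is whether expression can be damped in an intact set of neurons, I need a pretreatment that doesn't kill them, with preserved neuron numbers confirmed. Neonatal capsaicin is suited to asking what happens when capsaicin-sensitive afferents are missing.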